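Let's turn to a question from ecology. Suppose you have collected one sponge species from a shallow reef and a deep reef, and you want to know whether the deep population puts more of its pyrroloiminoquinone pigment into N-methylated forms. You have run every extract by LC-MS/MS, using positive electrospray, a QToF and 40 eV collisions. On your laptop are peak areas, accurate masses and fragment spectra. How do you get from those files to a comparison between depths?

Everything depends on which peaks you count as methylated. You will want to pick those that drop a methyl radical or methane. But makaluvamine I drops both, and it has no methyl group! The core apparently reshuffles its atoms, and no mass accuracy can distinguish the result from a real methyl leaving. If your deep sponges happen to be rich in that compound, you could report a methylation trend that doesn't exist.

So start with known compounds and see how far off your masses read. Then sort the pigments into families. Look for HCN and CH₃NO losses for unbranched makaluvamines, CO losses for the similarly small damirones, m/z 249 to 251 for discorhabdins, and about 211.04 for tsitsikammamines.

Now here is the part to remember. Within a family, you want to see one extra CH₂, 14.0157 daltons, twice: in the intact ion and again in the pieces holding the core. The makaluvamine core climbs from 188.0818 to 202.0975. The tsitsikammamine fragment climbs from about 145.03 to 159.05. Any bromine that stays aboard adds another 77.9105. Ask, too, whether your carbon might be a methyl on oxygen or sulfur, or the stub of a side chain.

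Make three bins. When formula and shifted fragments agree, or an N-methyl reference spectrum fits, the bin is "putative N-methyl". When that evidence indicates no methyl, it is "putatively unmethylated", whatever the ion loses. The remainder is unassigned. Calculate each bin's share of the signal per sponge, and see whether your depth difference survives counting the unassigned peaks either way. That bin could be large, since discorhabdins have no established N-methyl marker and putative 16,17-dehydro tsitsikammamines lack our marker ions.

The evidence behind this scheme is thin: one instrument, one energy and mostly tentative identities. Make sure it separates makaluvamine I from N-methylated makaluvamine A in your hands. Don't trust methyl-loss intensity unless several standards of each sort separate cleanly within a family. And to say where the methyl sits, get NMR or match a standard's retention time and spectrum.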